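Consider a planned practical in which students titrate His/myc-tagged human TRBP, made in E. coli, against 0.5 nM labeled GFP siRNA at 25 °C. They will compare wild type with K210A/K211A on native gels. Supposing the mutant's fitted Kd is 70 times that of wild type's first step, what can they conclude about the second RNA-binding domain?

A gel measures the fraction of RNA shifted. For P + R ⇌ PR, that fraction is [P]/(Kd + [P]), so the free protein concentration at the midpoint equals Kd. Since ΔG° = RT ln(Kd/1 M), subtraction gives ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], here about 2.5 kcal/mol.

That subtraction assumes both constants describe the same reaction. If the shifted material includes PₙR, with n proteins per RNA, its formation involves every contact in that assembly. Counting bands does not supply n.

This TRBP mutant breaks the assumption. Despite binding more weakly, it gives a single band that trails wild type's at 1,300 nM protein, because its complex takes on additional copies. What joins them, and whether they move the midpoint, remain unsettled.

Size must therefore be measured separately. Pass both proteins through Superdex 200 at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl. Expect the mutant peak to keep moving earlier while wild type's holds from 650 nM upward. Students should report the apparent Kd with those sizes, and withhold the 2.5 kcal/mol as a domain contribution.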